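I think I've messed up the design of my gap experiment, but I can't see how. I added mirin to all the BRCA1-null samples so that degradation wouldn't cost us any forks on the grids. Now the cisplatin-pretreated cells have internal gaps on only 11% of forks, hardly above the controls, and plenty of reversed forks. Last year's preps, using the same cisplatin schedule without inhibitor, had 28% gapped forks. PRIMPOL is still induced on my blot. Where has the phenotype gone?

The mirin has most likely removed your phenotype. MRE11 probably also widens the gaps left by PRIMPOL repriming, so inhibiting it can leave them too small to see by EM or let them fill sooner. Mirin preserves reversed forks in BRCA1-null cells, but it may also shift repriming forks toward reversal. That shift is unproven, but you can't assume your reversed forks would have formed without the drug. PRIMPOL could stay induced either way.

Repeat with and without cisplatin pretreatment, each with DMSO or mirin, and make the DMSO pair your main gap measurement. Last year's preps show that you can recover enough forks without protection. Before using more grids, run S1 fibers on those four conditions, using 20 U/mL for 30 minutes at 37 °C alongside buffer-only controls. Check degradation separately by comparing first-label lengths with untreated cells, since pretreated cells may have little to prevent. To test whether pretreatment reduces reversal, use BRCA1-complemented cells without mirin, where reversed forks are already protected.

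If S1 shortens pretreated tracts even with mirin, the gaps probably persist below EM detection. If it shortens them only with DMSO, mirin is reducing their formation or persistence. If neither shortens, make fresh cisplatin in saline and thaw an earlier passage.

Keep the current data, and compare gap lengths with last year's images, scored blind. With a matched vehicle control, this could become a useful result showing that detectable gaps depend on MRE11.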